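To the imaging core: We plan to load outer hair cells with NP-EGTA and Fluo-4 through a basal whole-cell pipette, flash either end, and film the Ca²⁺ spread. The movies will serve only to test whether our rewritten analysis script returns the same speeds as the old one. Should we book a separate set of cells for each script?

Your loading method acts on the process being filmed, and such methods can shift every value in a dataset. Frequent measuring flashes, for instance, can apparently depress the photosynthesis they monitor in chilled plants. Here the pipette can slow the spread and make it lopsided, probably by supplying fresh chelator, so native speeds would call for intact, ester-loaded cells.

But you are asking whether two scripts agree, and a slowed signal is the same input for both. Patch as planned and book one set of cells. Run every movie through both scripts with identical baseline frames and half-rise criteria, then examine the differences movie by movie.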